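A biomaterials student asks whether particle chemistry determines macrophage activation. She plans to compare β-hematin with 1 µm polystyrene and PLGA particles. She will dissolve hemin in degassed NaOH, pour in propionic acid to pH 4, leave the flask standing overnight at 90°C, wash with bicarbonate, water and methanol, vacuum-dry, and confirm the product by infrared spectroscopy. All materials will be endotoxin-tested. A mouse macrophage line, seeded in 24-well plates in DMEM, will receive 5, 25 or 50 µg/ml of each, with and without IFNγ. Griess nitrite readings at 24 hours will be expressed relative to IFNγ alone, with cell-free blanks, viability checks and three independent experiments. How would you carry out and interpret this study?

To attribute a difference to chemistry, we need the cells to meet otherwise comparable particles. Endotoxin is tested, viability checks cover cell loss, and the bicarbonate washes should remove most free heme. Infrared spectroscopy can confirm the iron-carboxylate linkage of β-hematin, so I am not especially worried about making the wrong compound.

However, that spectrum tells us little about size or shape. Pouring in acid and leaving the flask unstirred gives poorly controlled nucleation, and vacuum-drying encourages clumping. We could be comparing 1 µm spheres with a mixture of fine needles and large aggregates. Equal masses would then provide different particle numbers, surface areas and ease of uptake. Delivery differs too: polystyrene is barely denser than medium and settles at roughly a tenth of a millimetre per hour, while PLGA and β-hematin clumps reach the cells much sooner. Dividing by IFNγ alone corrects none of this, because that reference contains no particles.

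So how large will the individual crystals be, as distinct from their clumps? Heme becomes very insoluble at pH 4, and getting there all at once shares the material among a huge number of nuclei. We should expect aggregates of nanocrystals, with no assurance that a night at 90°C will turn them into large crystals. Such an aggregate could look bead-sized in culture medium and give the correct infrared bands while presenting much more surface per microgram. If it boosted nitrite more than the polymers did, we could not tell whether heme chemistry or fine division was responsible.

Breaking up the clumps would only release the tiny crystals. Nor can we divide the effect away, since we have no reason to think that macrophages respond in proportion to surface area. We need crystals that really match the beads.

I would make two changes. First, we control the synthesis, stirring while adding acid dropwise over about 20 minutes, then holding at about 70°C overnight. Second, we accept a batch only if scanning electron microscopy shows individual crystals near 1 µm and powder diffraction gives sharp peaks. We then run the assay as planned and read surviving differences as evidence for chemistry, noting that shape and settling remain unmatched.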